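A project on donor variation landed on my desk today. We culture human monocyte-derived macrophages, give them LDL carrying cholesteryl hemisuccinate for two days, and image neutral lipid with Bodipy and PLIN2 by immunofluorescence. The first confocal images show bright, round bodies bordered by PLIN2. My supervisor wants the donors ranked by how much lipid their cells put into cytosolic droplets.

I should add LAMP-2 to the stain and test the PLIN2-bordered bodies themselves before ranking anyone. In mouse RAW264.7 macrophages given these particles, PLIN2 (ADRP) can encircle lipid that appears mainly endolysosomal. A donor with poor lysosomal clearance could therefore top my ranking for droplet storage.

Each donor needs a native LDL baseline and an acetylated LDL droplet control, with serum present and viability monitored. I will trace intensity across each body in one optical section, using a LAMP-2 cutoff at which the control droplets score negative. A Bodipy core between two LAMP-2 peaks is endolysosomal even if its PLIN2 border is perfect. Only bodies with PLIN2 and no LAMP-2 ring qualify as droplets. Their summed volume over the cell's total Bodipy volume gives my ranking measure, with double-positive and unresolved bodies listed apart.

Human cells may behave differently, since the warning rests on one line at high doses and reports from other labs are mixed. I will verify a few donors by electron microscopy, looking for an enclosing bilayer on endolysosomes and only a monolayer on droplets.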